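A materials chemist heating polymer-coated carbon nanotubes in oxygen would naturally assume that the weight lost is coating, since bare tubes withstand the same temperature. With polyamine coatings, however, the tubes probably burn early too, and are counted as polymer. Measuring nitrogen, which marks the coating, gives a lower figure.

A clinical chemist can be similarly misled by ANGPTL3, which inhibits a blood lipase as a three-chain assembly. Standard antibody assays include its apparently inactive single chains, whereas an assay requiring two copies of one binding site excludes them. In each field, an inclusive signal stands in for something narrower.

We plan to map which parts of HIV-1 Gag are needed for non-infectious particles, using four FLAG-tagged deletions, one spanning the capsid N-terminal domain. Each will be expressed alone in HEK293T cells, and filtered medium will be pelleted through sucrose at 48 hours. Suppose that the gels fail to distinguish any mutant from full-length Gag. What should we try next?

Equal bands show only that similar amounts of Gag sediment. Particle Gag is the counterpart of the coating or the three-chain assembly, while Gag released in other forms is the burning carbon or the single chains. Assembly may be overestimated, and moving on to larger deletions could build on a false result.

Gag without the capsid N-terminal domain can pellet abundantly enough for Coomassie staining while producing no recognisable particles. It is probably shed as aggregates on membrane. How often other deletions do this is unknown.

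Unlike the chemists, we have no convenient chemical distinction to exploit. Protease protection and dependence on Gag's myristoyl anchor could hold for vesicles as well as particles. The next step is thin-section electron microscopy of all four mutants, with full-length and empty-vector controls, fixed at harvest. Seek dense shells roughly 100 nm wide, and image the pellet wherever sections and gels disagree. If only aberrant structures appear, conclude that the deleted region is needed for recognisable particles under these conditions.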